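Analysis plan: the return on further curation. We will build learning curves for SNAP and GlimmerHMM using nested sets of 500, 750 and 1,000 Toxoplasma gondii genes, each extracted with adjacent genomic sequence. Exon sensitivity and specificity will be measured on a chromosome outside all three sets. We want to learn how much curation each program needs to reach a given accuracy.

Curves drawn from one shared export could blame too few genes for a shortfall that comes from long flanks. At these training sizes, SNAP scores up to around ten points lower on both exon measures with 1,000-base flanks than with 250, a loss that can offset a fourfold increase in genes. GlimmerHMM's exon accuracy is nearly unaffected, but short flanks lower its per-nucleotide accuracy at our largest size. Every SNAP point will therefore use 250 bases on each side, and every GlimmerHMM point will use 1,000.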